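A geneticist typing single nuclei would naturally trust a molecule backed by many sequencing reads. Yet accepting all such molecules can yield too many mutant cells, even in lineages that should have none. Errors in amplification or in the tags identifying each cell are possibly responsible.

Microscopists meet something similar when photographing nerve terminals daily in young mouse brains. A terminal that merely shifts position is scored as one lost and another gained, exaggerating turnover. Both methods read each mismatch as biology without asking how often mismatches arise otherwise.

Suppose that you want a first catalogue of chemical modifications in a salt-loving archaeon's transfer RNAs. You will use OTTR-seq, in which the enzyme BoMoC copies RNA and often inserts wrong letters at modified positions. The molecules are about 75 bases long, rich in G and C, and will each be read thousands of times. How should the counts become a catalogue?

Thousands of mostly ordinary positions will be searched for mismatches, so even occasional false alarms can swell the list. A miscopied letter, like a shifted terminal, resembles a real event. Which letters suffer most has to be learned empirically: here, apparently unmodified G and C often exceed 5% misincorporation. They can even pass a significance test against their own base's background.

The cutoff must therefore depend on the base. Test each site against the 75th percentile of rates for its letter, requiring a multiplicity-adjusted p below 0.05. As starting values for high confidence, also demand more than 10% at G or C, and more than 5% at A or U. Publish weaker significant sites separately as moderate-confidence candidates.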